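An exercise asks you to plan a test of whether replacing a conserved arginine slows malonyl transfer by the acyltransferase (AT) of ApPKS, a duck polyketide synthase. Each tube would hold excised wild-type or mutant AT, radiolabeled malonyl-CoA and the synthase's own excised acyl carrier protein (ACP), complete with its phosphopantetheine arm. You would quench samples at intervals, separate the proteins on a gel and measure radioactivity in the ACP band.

**1. When does this carrier give a misleading result, and does that apply here?**

In condensation assays with separated ApPKS domains, the native ACP gives no detectable product, whereas *Escherichia coli* ACP does give product. An active ketosynthase can therefore look dead. These tubes measure only loading, however, and the duck AT does load its own ACP. Neither condensation nor the subsequent reduction contributes to the signal.

**2. Which controls belong in the experiment?**

Use the usual two. A tube without AT measures any labeling that the carrier achieves by itself, since some ACPs malonylate themselves. A tube without ACP reveals background at that gel position, including any from labeled AT.

**3. How should the variants be compared?**

Keep ACP and malonyl-CoA concentrations identical across reactions. Convert band counts into amounts of malonyl-ACP, fit the early linear part of each time course, and subtract the no-AT slope. Divide by the amount of AT, then take the mutant-to-wild-type ratio. A ratio reproducibly below one means slower transfer under these conditions. Carry out the comparison with the native ACP.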